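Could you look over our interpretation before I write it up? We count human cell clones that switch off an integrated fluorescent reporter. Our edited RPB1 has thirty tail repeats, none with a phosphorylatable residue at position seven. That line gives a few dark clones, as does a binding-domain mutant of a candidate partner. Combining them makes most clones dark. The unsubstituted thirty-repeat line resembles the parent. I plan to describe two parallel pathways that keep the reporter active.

Such a pattern can come from parallel pathways, or from one pathway weakened further by a short tail. Human RPB1 has fifty-two repeats, so your combined line also carries a twenty-two-repeat deletion. Your control shows only that this deletion is tolerated while sites and partner are intact.

First, synthesize a fifty-two-repeat tail with the substitution throughout, and knock it into the endogenous locus. Add the partner mutation even if the new single mutant looks exactly like the old one, because the double is where length may show itself.

Next, measure all eight combinations of length, site and partner, with uncertainty across biological replicates. If background is negligible, compare each double with a + b − ab for independence and max(a, b) for epistasis, using the single-mutant frequencies a and b for that length.

Write up the native-length answer. Epistasis supports a shared pathway, while continued synergy favors your model without proving it. This reversal is known from only one yeast protein pair, so your own lines must show whether it applies here.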